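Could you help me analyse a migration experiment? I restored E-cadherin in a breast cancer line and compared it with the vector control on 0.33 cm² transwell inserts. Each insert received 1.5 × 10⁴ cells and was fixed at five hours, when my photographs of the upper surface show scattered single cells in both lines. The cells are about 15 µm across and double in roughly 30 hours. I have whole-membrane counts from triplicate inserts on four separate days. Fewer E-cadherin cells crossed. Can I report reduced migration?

Transwell counts arise as cells settle on a membrane, crawl to a pore and squeeze through before fixation. The number underneath reflects their own movement, provided that they are free to leave the top. On a crowded membrane during a long incubation, a stickier line can aggregate and stay behind, which can even reverse the apparent effect of a gene.

Restoring E-cadherin would raise that concern, but your cells were still single at fixation. That fits your seeding: 1.5 × 10⁴ cells, each with a footprint of about 180 µm², cover only about 8% of the membrane before spreading. Neighbours were not holding them back, so go ahead with the ordinary analysis.

1. Confirm from your records that both lines had similar viability and received the same attractant. Exclude inserts only for technical faults, such as a torn membrane.
2. Average the three inserts for each line on each day. They are technical replicates, so your sample size is four.
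3. Divide the E-cadherin mean by the control mean for each day. This pairing allows for days on which all the cells moved more or less than usual.
4. Take the natural logarithm of each ratio, and calculate the mean and standard deviation of those four values.
5. Calculate the 95% confidence interval as mean ± 3.18 × standard deviation ÷ √4. Exponentiate the mean and both limits to return to ratios.
6. Plot the four daily ratios with that estimate, and state the seeding number, pore size, attractant and incubation time.

Five hours is far below the doubling time, so proliferation should contribute little. If the interval lies wholly below one, report that restoring E-cadherin reduced migration in this line under these conditions. If it includes one, report the estimate as inconclusive. You have no need to redesign the assay.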